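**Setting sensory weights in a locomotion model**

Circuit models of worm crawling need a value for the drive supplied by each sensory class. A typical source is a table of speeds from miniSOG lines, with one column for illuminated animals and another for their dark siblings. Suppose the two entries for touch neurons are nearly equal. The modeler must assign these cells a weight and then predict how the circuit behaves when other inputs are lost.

A weight of zero assumes that the dark siblings crawled normally. Yet miniSOG in touch neurons can slow worms that were never illuminated. The two entries may then agree because both lack the drive being estimated. The fitted model would credit that drive to other cells, and its predictions would inherit the mistake.

Before fitting, obtain speeds for transgene-free animals of matching background, recorded alongside the carriers with and without illumination. Use undisturbed hermaphrodites on food, since touch-related lethargy is much weaker off food. Include a mec-4 mutant to establish that slowing is detectable. Then calculate the baseline deficit, with its confidence interval:

Baseline deficit = dark noncarrier speed − dark carrier speed

A weight near zero is justified when both carrier groups match noncarriers and the mutant is slow. If there is a deficit, leave the weight undetermined. The deficit itself cannot serve as the weight, because the insertion or background might cause it. Use a lower-expression line or acute silencing in a strain with a normal baseline.

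The dark defect is inconsistently reported and its typical size is unknown, so check each line that supplies a parameter.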